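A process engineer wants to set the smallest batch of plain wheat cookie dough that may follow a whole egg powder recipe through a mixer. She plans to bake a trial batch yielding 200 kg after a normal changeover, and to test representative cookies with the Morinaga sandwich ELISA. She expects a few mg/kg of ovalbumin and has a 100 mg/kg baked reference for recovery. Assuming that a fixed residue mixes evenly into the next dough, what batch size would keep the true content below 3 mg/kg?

A residue holding m mg of ovalbumin, spread through M kg of cookies, gives a concentration c = m/M. The trial therefore supplies m = 200c, and the minimum batch is 200c/3 kg. Any proportional error in c passes straight into that answer.

The assay returns y = R(c) × c, where R is recovery. Dividing by the reference's recovery gives c × R(c)/R(100), which equals c only if the recoveries match. In these cookies, R is about four fifths near 100 mg/kg and just over a third at a few mg/kg. The calculated batch would be about half the size needed.

She must therefore calibrate at trace levels. Bake the same recipe with egg added to the dough to give 0, 1.5, 3, 6 and 12 mg ovalbumin per kg of finished cookie, and extract these alongside the trial. First try interpolating between the references that bracket the reading, c = c1 + (y − y1)(c2 − c1)/(y2 − y1), checking accuracy with an independently prepared 3 mg/kg batch. Then set the minimum above 200(c + U)/3 kg, where U is the uncertainty in c.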